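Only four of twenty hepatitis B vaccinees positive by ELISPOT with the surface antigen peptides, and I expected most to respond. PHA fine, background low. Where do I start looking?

Start with sample timing and assay sensitivity. Hepatitis B vaccine responses are mostly CD4 and often too rare for ex vivo IFN-γ ELISPOT, especially years later, so four of twenty may be real. PHA says little about sensitivity to weak antigens.

I would check these in order:

- Compare vaccination dates and anti-HBs titres with your results. If the positives are the recent vaccinees, sample one to two weeks after a dose.
- Check cell input and your cutoff. Use 300,000 to 400,000 PBMCs per well in triplicate, and see whether the negatives cluster just below threshold.
- Confirm that the pool suits CD4 cells. Use overlapping 15-mers covering the small S protein at 1 to 2 µg/ml each, with DMSO below 0.5%. Short class I peptides will miss most responses.
- Review cell handling. Aim for processing within eight hours and viability above 80%, and retain monocytes for presentation. A tetanus control tests CD4 recall better than PHA.

Next, retest a few antibody-positive negatives beside a known responder. If tetanus works but surface antigen stays negative, expand the cells with peptides for 10 to 12 days, adding IL-2 from about day three, then rest overnight and repeat. This reveals rare memory cells, though it no longer measures their original frequency. An IL-2 readout is also worthwhile, since many vaccine memory cells make little IFN-γ.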